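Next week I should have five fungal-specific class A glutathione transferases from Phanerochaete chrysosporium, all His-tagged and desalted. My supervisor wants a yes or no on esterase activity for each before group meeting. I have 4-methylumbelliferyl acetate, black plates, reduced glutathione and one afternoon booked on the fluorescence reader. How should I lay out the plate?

My instinct is to put glutathione everywhere, but that would miss active enzymes. These proteins cleave the ester slowly without it, and 5 mM accelerates some while making others undetectable.

So I'll split the plate between zero and 5 mM glutathione, starting with 2 µM enzyme and 200 µM ester. Each half needs its own enzyme-free blank, since glutathione attacks the ester too. I'll read every minute for an hour and compare initial rates. Clearly beating the matching blank in either half earns a yes, and only failing both earns a no.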